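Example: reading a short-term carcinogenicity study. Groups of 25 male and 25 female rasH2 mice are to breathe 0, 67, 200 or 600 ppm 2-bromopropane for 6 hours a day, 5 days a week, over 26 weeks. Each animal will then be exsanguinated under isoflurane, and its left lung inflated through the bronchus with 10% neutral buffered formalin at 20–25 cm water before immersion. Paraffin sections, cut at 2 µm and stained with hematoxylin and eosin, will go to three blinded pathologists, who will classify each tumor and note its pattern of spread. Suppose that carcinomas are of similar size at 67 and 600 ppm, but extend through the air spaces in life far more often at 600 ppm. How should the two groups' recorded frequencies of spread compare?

Let's follow a tumor from the living lung to the slide. We want to count cells that have extended into the air spaces beyond its edge, and we are running fixative into those same spaces. Could we wash real spread away, or dislodge cells and create false spread?

Instillation can move loose cells, but 20–25 cm water is a standard, gentle inflation pressure. The fluid runs into blind-ended alveoli and is left there to fix the tissue, so we aren't rinsing the lung out as we would in a lavage. Tumor extending through neighboring alveoli should largely stay put. Inflation also opens those spaces, making the pattern easier to read. Some stray fragments may come from filling or cutting, but similarly sized tumors handled identically should give a similar background. To erase a large difference, we would need to remove most real spread or create convincing false spread around most low-dose tumors. Neither is likely, particularly as pathologists can usually recognize ragged, displaced fragments.

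Next we consider sampling. A 2 µm section shows only a sliver of each tumor's border, so we will miss some extensions. With similar tumor sizes, though, we inspect a similar length of border per carcinoma in both groups. That lowers both counts without reversing their order. If 600 ppm produces more carcinomas, each mouse also has more chances to score positive, so we should compare the proportion of carcinomas showing spread, keeping track of which mouse each came from.

We should therefore expect a clearly higher recorded frequency of air-space spread at 600 ppm than at 67 ppm, reflecting the real difference in life. Missed extensions and occasional artifacts may narrow the gap, and its precision will depend on how many carcinomas arise at 67 ppm, but the direction should hold.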